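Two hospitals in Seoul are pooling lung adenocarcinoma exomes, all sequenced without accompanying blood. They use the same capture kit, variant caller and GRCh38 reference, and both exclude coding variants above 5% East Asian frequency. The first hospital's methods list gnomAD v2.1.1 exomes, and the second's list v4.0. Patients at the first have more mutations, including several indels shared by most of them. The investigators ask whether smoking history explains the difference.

1. Which detail matters before smoking is considered?

The hospitals used different gnomAD releases. Even an allele carried by most Koreans can be absent from the older annotation, so it survives at one hospital and disappears at the other. Precise estimates at 5% are no help when the entry is missing.

2. How can they measure the effect?

They should filter one set of normalized calls with each release and work out 100 × (new removed − old removed) / old removed, noting which gains were previously unlisted. Something near a quarter would be unsurprising, although little is known about how widely that size holds.

3. How should the pooled list be built?

Both hospitals should start again from unfiltered calls, excluding variants above 5% in any ancestry-matched source among current gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes and Korean panels. Empty fields must remain unknown. They should review exclusions for lost cancer mutations and flag survivors whose allele fraction is 40–60% in more than half of carriers. They can then examine smoking, remembering that somatic status remains unconfirmed without paired normals.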